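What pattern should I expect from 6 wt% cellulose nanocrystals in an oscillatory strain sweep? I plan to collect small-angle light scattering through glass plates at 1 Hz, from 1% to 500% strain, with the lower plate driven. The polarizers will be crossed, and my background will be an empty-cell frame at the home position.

Best answer: Notice that your sweep changes which part of the apparatus is illuminated. When one setting alters both the specimen and its surroundings, an instrumental signal can look like a material response.

Larger strains swing the plate farther from home, exposing glass that your background never sampled. You may see lobes from the suspension, but you may also get narrow streaks at 90° and 270° to flow that bury weak lobes and suggest a false onset of alignment. Appearing only at high strain doesn't make them real.

Such streaks can come from the fixture or optics despite crossed polarizers. Take empty-cell frames at several lower-plate angles spanning your largest swing, with unchanged optical settings. If any show streaks, clean and try again, then exclude persistent ones with one fixed mask before plotting intensity against azimuth. Leave streaks unmasked if no blank shows them, and call any obscured lobes unresolved.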